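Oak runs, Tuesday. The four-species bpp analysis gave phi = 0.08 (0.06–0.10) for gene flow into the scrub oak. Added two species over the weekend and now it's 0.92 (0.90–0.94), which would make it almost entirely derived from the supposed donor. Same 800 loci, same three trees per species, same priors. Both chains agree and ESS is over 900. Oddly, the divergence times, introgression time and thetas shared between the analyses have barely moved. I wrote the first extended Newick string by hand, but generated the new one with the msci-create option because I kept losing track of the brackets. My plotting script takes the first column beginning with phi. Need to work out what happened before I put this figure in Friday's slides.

Almost certainly I'm plotting the complement: 1 − 0.92 is 0.08, and the interval mirrors exactly. The hybrid node has two parents, with contributions phi and 1 − phi, and msci-create probably attached phi to the scrub oak's own ancestral branch, whereas my handwritten string attached it to the donor's. That would explain why the times and thetas haven't moved.

To check, I'll sketch both networks from the Newick strings and use the node information in each run's output to see which parent phi refers to.

- If it's the scrub oak's own lineage in the new run, I'll plot 1 − phi, giving 0.08 (0.06–0.10). No rerun is needed.
- If there are several phi columns, my script may simply be taking the wrong one, so I'll select the donor edge by its full name.
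- If I specified bidirectional introgression, it could be label switching, though that should also flip the other phi and swap the associated thetas. I'd then relabel the samples consistently.

Should it still be ambiguous, I'll run the new network on 100 loci with the two added species pruned out and compare it with my handwritten version.

For Friday, I'll label the axis "proportion of scrub oak ancestry from donor". I'll also make the script require an explicit column name and donor, so this can't happen silently again.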